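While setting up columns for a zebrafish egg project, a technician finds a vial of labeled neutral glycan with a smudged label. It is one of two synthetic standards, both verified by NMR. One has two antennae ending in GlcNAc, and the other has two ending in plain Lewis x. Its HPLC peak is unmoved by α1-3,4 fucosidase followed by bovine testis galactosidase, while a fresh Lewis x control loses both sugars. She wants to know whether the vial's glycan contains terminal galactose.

**Question 1. When can this pair of digests miss terminal galactose?**

It can do so when an additional galactose is linked β1-4 to the Lewis x galactose, as happens in zebrafish eggs. That cap resists the bovine galactosidase and keeps the fucosidase from acting. The peak then stays still even though ordinary controls work, so mass and linkage evidence are needed before calling it negative.

**Question 2. Could that explain this result?**

It could not. The vial holds one of two defined synthetic compounds, and neither has galactose attached to galactose. Its intended use in an egg project has no bearing on its structure. The only galactose it could contain is ordinary Lewis x galactose, which the control shows these digests can remove.

**Question 3. What should she conclude and do?**

She should read the digest in the usual way. The Lewis x standard would have lost 146 Da and then 162 Da per antenna, and its peak would have moved. After confirming that her peak matches the inactive-enzyme control, she should record terminal galactose as absent and relabel the vial as the GlcNAc-terminated standard. No further enzyme or structural analysis is needed.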